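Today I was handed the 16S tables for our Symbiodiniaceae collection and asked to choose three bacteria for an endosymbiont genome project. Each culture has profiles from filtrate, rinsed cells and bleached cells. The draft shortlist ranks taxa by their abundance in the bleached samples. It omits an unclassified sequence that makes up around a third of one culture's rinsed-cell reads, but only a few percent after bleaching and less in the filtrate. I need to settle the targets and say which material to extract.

The ranking rule matters most, because whatever I exclude now will never get a genome. It assumes that internal bacteria keep their read share through bleaching, and they need not. The wash might damage their DNA inside the host, or remove an extracellular stage that outnumbers the internal one. Agreement among replicates would not help me, since both effects would be systematic.

I should not overcorrect. The evidence for this behavior is narrow, the DNA damage is only proposed, and ordinary surface bacteria disappear too. I can neither rescale the bleached values nor promote this sequence just because it fell.

My plan is as follows.

1. I will rebuild the candidate list from rinsed cells compared with filtrate. The omitted taxon returns as "closely associated, location unresolved," with both percentages beside it.
2. I will place the unclassified sequences on a reference tree. Falling within an obligately intracellular group, such as the chlamydiae, would move a candidate up regardless of bleaching.
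3. I will request 18S profiles, since I do not want to sequence the symbiont of a stray protist.
4. Before committing the budget, I will locate each finalist by fluorescence in situ hybridization (FISH) with a specific probe and an antisense control. I need orthogonal confocal views of many cells, ideally backed by transmission electron microscopy.
5. I will combine digital PCR with FISH flow cytometry to calculate bacteria per positive cell as taxon 16S copies ÷ (16S copies per genome × host cells × fraction positive). That includes attached bacteria, but it will warn me if a dominant taxon is actually sparse and needs deeper sequencing.
6. I will sample along the growth curve to choose a good harvest time.

We should extract from rinsed cells, because bleaching could discard much of the DNA we want. The shortlist stays provisional until I have seen the images.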